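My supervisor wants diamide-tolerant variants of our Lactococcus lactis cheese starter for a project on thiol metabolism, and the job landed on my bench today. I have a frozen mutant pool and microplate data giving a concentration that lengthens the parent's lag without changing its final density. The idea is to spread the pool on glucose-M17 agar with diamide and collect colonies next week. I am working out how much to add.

I cannot simply copy the microplate concentration. Cells in a well probably deplete diamide together, while agar keeps feeding it to each isolated cell, so far less may block colonies. I will first pour fresh plates at 0, 2.5, 5, 10, 15 and 20 percent of the liquid dose and inoculate them exactly as for the screen. That range is borrowed from Bacillus subtilis, so I will shift it if Lactococcus requires. I want distinct colonies without satellites at the final reading, and even a twofold miss could give background growth or nothing.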